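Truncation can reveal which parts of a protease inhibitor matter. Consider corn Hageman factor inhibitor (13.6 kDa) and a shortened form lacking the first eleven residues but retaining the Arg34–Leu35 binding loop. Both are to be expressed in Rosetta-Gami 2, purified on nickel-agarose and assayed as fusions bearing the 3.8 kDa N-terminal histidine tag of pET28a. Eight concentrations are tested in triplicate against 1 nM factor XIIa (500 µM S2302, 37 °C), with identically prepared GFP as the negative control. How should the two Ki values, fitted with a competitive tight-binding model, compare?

This inhibitor works by presenting a substrate-like loop, held in shape by a disulfide-linked helical core, so that Arg34 occupies the specificity pocket of factor XIIa. Affinity depends chiefly on that loop and its supporting scaffold. Removing eleven residues trims the periphery and may cost some stability, but leaves the loop and helical core, whose disulfides can form in the oxidising cytoplasm of Rosetta-Gami 2.

Might the 3.8 kDa tag distort the comparison? It would have to obstruct or misfold one form much more than the other. It is a flexible extension shared by both, and even in the shortened form it joins more than twenty residues before the reactive bond, so a large differential effect is unlikely. Tagged GFP also checks for inhibition by the tag itself or by material carried through purification.

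The two Ki values should therefore be similar, roughly in the low nanomolar range and probably within a few-fold of each other, while GFP should not inhibit. That outcome would mean the first eleven residues are largely dispensable for inhibiting factor XIIa.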